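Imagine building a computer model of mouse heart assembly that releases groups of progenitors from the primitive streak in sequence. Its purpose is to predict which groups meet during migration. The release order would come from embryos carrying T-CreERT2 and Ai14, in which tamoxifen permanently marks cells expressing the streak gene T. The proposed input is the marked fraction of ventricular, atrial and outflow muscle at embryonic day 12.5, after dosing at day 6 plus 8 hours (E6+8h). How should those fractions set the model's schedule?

Let r(t) be a lineage's recombination rate, which is positive only while Cre and active drug coincide. For a dose at time d, the marked fraction is

F(d) = 1 − exp(−A), where A is the integral of r(t) from d onward.

Tamoxifen persists for at least a day, so F measures accumulated opportunity for recombination and cannot by itself date departure. In this mouse line, E6+8h dosing marks roughly a third of the ventricular muscle, which departs first, and most atrial and outflow muscle. Lower early Cre levels are the probable reason, though longer exposure of later cells could also explain it. Releasing the best-marked group first would invert the schedule and corrupt the predicted encounters.

Now increase d. Once a group has left and lost Cre, A becomes zero whatever its former rate, and so does F. Disappearance of label therefore gives the order.

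Dose separate mothers at E6+8h, E6+21h, E7, E7+7h and E7+11h, and measure F at E12.5. Release the simulated groups in the order their label falls away, beginning with the ventricles.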